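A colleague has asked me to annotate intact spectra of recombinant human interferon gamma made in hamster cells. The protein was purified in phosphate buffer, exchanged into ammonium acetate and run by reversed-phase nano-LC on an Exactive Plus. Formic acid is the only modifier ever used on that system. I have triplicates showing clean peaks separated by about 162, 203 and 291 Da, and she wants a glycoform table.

Could any of these peaks be acid adducts? That worry arises with trifluoroacetic acid, which adds satellites in 113.993 Da steps. Those can survive maximum in-source dissociation and call for minimum-energy All Ion Fragmentation. But this sample and system have never seen that acid, so I have no reason to add activation or change solvents. I will deconvolute the existing runs as usual, match the spacings to hexose, N-acetylhexosamine and sialic acid, and tabulate the species found in all three injections as proposed compositions.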